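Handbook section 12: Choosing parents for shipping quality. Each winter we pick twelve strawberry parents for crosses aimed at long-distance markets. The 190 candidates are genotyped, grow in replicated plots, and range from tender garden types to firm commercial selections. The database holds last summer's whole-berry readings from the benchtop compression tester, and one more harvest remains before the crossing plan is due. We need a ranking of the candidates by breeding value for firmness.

1. Hand-score skin and flesh separately this harvest, and make both scores your primary traits. Compression can miss much of their genetic signal, weakening any parent ranking built on it.

2. Train assessors together so that their scales agree. Rub the skin (1 is very fragile, 9 very strong) and gently squeeze the flesh (1 is very soft, 9 very firm).

3. Assess three ripe primary or secondary berries per plot on picking day. Take compression readings first, because handling softens fruit.

4. Fit each trait with genotype fixed and picking date and assessor random, so that a generous scorer cannot promote a parent.

5. Fit genomic predictions to the adjusted means, weighted by replication. Rank parents on both tissues, since an allele can strengthen one and weaken the other.

6. Compare heritability and prediction over about 100 random 80:20 splits, retiring hand scores only if the tester matches them on both. Check this locally, because the evidence is narrow and hands may struggle among uniformly firm lines.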